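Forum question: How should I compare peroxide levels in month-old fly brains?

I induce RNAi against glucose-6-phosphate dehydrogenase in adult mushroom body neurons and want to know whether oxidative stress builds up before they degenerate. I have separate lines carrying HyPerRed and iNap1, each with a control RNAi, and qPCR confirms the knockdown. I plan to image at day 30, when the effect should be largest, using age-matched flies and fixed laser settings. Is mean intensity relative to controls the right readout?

Best answer: Only if both sensors still work at day 30. Weeks of impaired redox metabolism can extinguish fluorescent protein redox sensors, beyond the fading that comes with age. HyPerRed could be darkest in your most stressed brains, and you would conclude that they contain less peroxide. Matching ages and settings cannot correct a loss that depends on genotype.

1. Pilot several ages in every genotype, beginning about five days after induction. Use sensorless brains to define background, and add a redox-insensitive reference fluorophore if a channel is free.

2. Compare directions. Stress should raise HyPerRed and lower iNap1 excited at 405 nm. If both dim, suspect failure.

3. Most importantly, challenge the sensors in each genotype at each age. For HyPerRed, try 600 µM peroxide followed by 10 mM pyruvate. For iNap1, try 100 µM cumene hydroperoxide followed by 40 µM NADPH. These conditions are for permeabilized larval tissue and may need adjusting. Compare only ages at which every group is visible and responsive. Report dark brains as unmeasurable, with counts per genotype.

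4. Check iNap1 for saturation, since its tight binding (Kd about 2 µM) can hide depletion. With R as the sensor-to-reference ratio, calculate (Rbaseline − Rmin)/(Rmax − Rmin), taking the extremes from the challenge. Values near one suggest saturation. Check pH separately.

5. Save flies for a day 30 assay that needs no sensor. Stain fixed brains for 4-hydroxynonenal and divide by N-cadherin staining in a defined region. This reports lipid damage rather than peroxide concentration.

6. Test whether food with 0.36 mM ascorbate and 0.46 mM α-tocopherol reduces the degeneration.

The evidence for sensor loss is limited and qualitative, with its onset unknown and its cause unproven, so do not score darkness as stress. If your sensors pass at day 30, go ahead and use them.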